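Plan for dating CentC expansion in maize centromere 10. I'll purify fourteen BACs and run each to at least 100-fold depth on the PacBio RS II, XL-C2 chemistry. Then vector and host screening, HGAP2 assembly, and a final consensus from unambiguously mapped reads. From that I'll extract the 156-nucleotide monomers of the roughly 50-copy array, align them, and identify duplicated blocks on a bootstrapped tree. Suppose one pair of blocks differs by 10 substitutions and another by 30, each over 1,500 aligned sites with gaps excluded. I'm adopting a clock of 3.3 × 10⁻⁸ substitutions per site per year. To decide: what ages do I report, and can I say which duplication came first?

Raw PacBio reads carry roughly 15% error, which could look like divergence between copies if it reached the consensus. However, these errors are mostly random indels, which 100-fold depth averages out and gap exclusion removes from the count. The array is only about 7.8 kb, so the longest reads can span it, and unambiguous mapping limits mixing between copies. Even a rough residual error of one in 10,000 bases adds only 0.3 differences per pair, which is negligible against 10 or 30.

Both copies accumulate mutations, so age is divergence divided by twice the rate. Ten substitutions give 0.0067 per site, or about 100,000 years. Thirty give 0.020, or about 300,000 years. Correcting for multiple hits adds only around 1%.

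Poisson counting gives approximate 95% intervals of 50,000 to 190,000 and 200,000 to 430,000 years. I'll report both ages with these intervals under the adopted clock, and state that the 30-substitution duplication came first. A different shared rate would rescale the ages but preserve their order.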